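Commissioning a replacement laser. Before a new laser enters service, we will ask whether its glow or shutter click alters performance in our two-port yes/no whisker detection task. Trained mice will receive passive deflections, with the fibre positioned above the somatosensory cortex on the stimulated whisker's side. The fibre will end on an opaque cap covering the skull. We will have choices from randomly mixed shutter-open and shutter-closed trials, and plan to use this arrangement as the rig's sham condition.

The ordinary sham comparison is appropriate. An ipsilateral placement causes trouble when light actually suppresses the cortex beneath it. Mice then say "yes" more often, whereas contralateral suppression makes them say it less, and bilateral suppression largely cancels the bias. Results are not uniform across labs, so experiments that silence cortex should check each side against laser-off trials. Here the opaque cap keeps light out of both hemispheres, so neither is silenced.

1. Inspect the cap for leaks, because the sham depends on light staying outside the brain.
2. Use the power and timing planned for real sessions, so that the mouse sees and hears the same cues.
3. Include blank trials and faint deflections, because a cue could sway uncertain answers.
4. Compare hits and false alarms between open and closed trials, with confidence intervals, to measure any effect of the glow or click.

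Any reliable difference points to those external cues, and bilateral silencing would add nothing to this question. Run the comparison as planned and use the capped fibre as the sham.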